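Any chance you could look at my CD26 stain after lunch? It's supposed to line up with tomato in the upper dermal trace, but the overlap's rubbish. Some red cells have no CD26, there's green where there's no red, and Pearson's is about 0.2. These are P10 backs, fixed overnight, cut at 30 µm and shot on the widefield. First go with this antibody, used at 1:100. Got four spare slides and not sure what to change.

Your stain may be fine, as I wouldn't expect a tight match at P10. Tomato records what a cell's ancestors expressed at induction, while CD26 shows what it expresses now. CD26 marks papillary dermis best around birth and becomes less layer specific afterwards. Labelling is also mosaic, so green without red is expected.

Pearson's is the wrong measure here, too. CD26 sits on the membrane while tomato fills the cell, and 30 µm on a widefield adds plenty of haze. Before using any spares, put your existing slide on the confocal and count the proportion of tomato-positive fibroblasts with a CD26 rim, using DAPI to pick out cells. Leave out follicles, papillae and arrector pili. Crisp outlines suggest the antibody works, whereas faint or uniform green suggests overfixation or background.

If it still looks doubtful, I'd use the four slides like this, with a far-red secondary to reduce autofluorescence:

- Run one without primary, at the same exposure, to show the background. Hair shafts will glow in green regardless.
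- Titrate on the second, using 1:50, 1:100 and 1:300 on separately ringed sections overnight at 4°C.
- Try gentle retrieval on the third, such as pH 6 citrate at 80°C for 20 minutes, since overnight fixation can mask the epitope. Heat can kill tomato fluorescence, so add an anti-RFP raised in a different species from your CD26 antibody.
- Keep the last to repeat whichever works best.

Check the datasheet first, because some CD26 antibodies sold for flow work poorly on fixed tissue. If you can borrow a lightly fixed E18.5 to P2 section, include it as a positive control, where you should see a clear upper dermal band.

For the next batch, fix for one to two hours in 4% PFA and cut at 10 to 12 µm. If sections still won't cooperate, flow on fresh dermis, gated on PDGFRα-positive cells, will give you the overlap more cleanly.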